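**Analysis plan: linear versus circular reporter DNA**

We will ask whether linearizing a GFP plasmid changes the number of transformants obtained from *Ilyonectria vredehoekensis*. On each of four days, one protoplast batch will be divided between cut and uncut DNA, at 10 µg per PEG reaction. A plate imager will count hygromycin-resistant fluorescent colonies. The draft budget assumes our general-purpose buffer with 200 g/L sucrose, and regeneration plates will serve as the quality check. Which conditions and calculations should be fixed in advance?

Transformant counts in this species depend heavily on the buffer sugar. With 40% PEG4000, mannitol at 200 g/L gives roughly 10–40 per 10 µg of plasmid, while sucrose or sorbitol at that weight gives few or none. The draft design would leave us comparing counts near zero. Its quality check would miss the problem, because this fungus regenerates best on sucrose.

**Solutions.** Both arms will use STC containing 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0) per litre, warmed as needed and inspected for crystals. PEG4000 will be prepared in it at 40%, since 20% or 60% nearly abolishes transformation. TB3 will contain 3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre.

**Procedure.** We will digest 72-hour mycelium for 3 hours at 30 °C in NaCl osmoticum with 20 mg/mL driselase and 10 mg/mL lysing enzyme. Each reaction will combine DNA with 200 µL of protoplasts at 2 × 10⁷/mL in STC. Two 30-minute holds on ice will be separated by slow addition of 1 mL PEG solution. Overnight recovery at 20 °C in 5 mL TB3 will precede embedding in 20 mL TB3 with 9 g/L agar and 10 µg/mL hygromycin B. Every batch will include a no-DNA reaction.

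**Calculation.** A transformant will be a fluorescent colony that continues growing on potato dextrose agar with 25 µg/mL hygromycin B. We will report transformants per 10 µg and compare cut with uncut DNA within each day. Regeneration will be recorded only as evidence of viability.

**Feasibility.** Our isolate may fall outside the expected range, so the first day's uncut arm will serve as the benchmark. If it is empty, we will examine protoplast survival and the PEG solution before continuing. We will replace sucrose with mannitol in the budget and hold it constant across all four days.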